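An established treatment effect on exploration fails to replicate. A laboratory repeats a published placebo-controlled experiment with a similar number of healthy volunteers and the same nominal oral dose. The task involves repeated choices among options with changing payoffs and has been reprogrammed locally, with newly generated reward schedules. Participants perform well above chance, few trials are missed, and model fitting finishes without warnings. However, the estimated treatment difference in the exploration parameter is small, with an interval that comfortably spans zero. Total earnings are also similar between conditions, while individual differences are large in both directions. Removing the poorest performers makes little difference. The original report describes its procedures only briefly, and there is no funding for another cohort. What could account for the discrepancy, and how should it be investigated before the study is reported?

The likeliest explanation is an inflated original estimate combined with a noisy parameter, leaving a similarly sized replication underpowered. First check whether the new interval includes the original effect, and test the difference between studies directly.

Next, the new reward schedules may be insensitive to exploration. Simulate the published effect on them, refit, and count how often it is detected. The parameter may also be defined differently, so request the original code and schedules, compare payoff scaling and perseveration terms, and fit both models hierarchically, checking switch rates alongside. Perseveration beyond the previous choice resembles uncertainty avoidance and might mask a change in directed exploration. As an exploratory check, refit with a decaying choice trace whose weight and update rate both shift with treatment.

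Finally, compare dose timing, formulation, food intake and any physiological evidence of drug action. Treat body weight and baseline moderators as exploratory, since scatter in both directions may be noise.

Report the estimate, interval and simulated power, calling the result inconclusive unless it excludes a meaningful effect.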